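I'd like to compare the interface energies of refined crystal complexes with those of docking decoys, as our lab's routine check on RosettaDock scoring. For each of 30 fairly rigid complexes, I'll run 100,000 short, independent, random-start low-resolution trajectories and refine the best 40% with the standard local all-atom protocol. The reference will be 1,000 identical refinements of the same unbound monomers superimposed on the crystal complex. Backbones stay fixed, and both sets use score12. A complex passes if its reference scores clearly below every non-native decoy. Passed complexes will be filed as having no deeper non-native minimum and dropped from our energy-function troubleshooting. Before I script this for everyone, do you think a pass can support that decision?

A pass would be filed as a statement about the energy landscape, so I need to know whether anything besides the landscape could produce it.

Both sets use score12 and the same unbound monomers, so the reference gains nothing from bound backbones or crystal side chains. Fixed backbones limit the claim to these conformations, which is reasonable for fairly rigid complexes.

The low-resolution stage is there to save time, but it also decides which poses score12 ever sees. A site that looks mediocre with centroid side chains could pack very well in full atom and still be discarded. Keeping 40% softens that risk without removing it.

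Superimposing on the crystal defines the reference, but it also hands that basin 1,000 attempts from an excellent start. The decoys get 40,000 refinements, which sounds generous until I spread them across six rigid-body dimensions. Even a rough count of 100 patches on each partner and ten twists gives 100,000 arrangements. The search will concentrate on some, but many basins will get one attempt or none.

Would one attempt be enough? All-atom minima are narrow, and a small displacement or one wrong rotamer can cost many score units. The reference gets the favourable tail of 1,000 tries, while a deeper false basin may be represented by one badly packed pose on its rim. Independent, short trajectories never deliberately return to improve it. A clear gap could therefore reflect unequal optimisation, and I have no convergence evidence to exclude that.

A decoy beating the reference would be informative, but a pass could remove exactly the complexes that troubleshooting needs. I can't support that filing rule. The useful question is how the basins with no attempts could get any. Anything seeded from the present decoys inherits their blind spots, so I have to generate competitors differently before refinement begins.

I want a search that spends time in favourable contacts without becoming trapped in the first one. Temperature replica exchange offers that by passing configurations between a cold level, where the partners mostly stay bound, and a hot one, where they mostly separate. The mechanism alone cannot tell me whether it beats 100,000 fresh starts. The evidence for that is experimental, and so far limited: replica exchange commonly uncovers deeper non-native funnels without costing much more. A side-by-side run on two or three passing complexes would show the difference cheaply.

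My recommendation is to script independent, randomly started replica-exchange simulations at low resolution, with a loose restraint to stop the partners drifting away. Their bound poses should receive the same refinement as the reference. I would accept a pass only when the simulations find the same densely populated funnels and the native one remains clearly lowest. Even that result is provisional, because low-resolution scoring can steer away from all-atom minima. Without convergence, I would record the complex as inconclusive.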